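Purified roGFP2 with human glutaredoxin (GRX1) fused to its N-terminus titrates to a midpoint roughly 10 mV more negative than free roGFP2 in DTT redox buffer. If that shift holds in cells, which isn't established, converting GRX1-roGFP2 readings with the customary −280 mV makes absolute glutathione potentials about 10 mV too oxidizing.

One possible but untested explanation is that GRX1 strains the GFP barrel, changing its disulfide's stability. Alternatively, the titration could be biased by incomplete equilibration or by GRX1 relaying oxidation from residual oxygen. In that case, adopting the fusion's apparent midpoint could add error.

Using your exact construct's midpoint is workable, though not shown to be more accurate in cells. Titrate free and fused proteins side by side for 2–3 hours in degassed buffer at pH 7.0. Use reduced/oxidized DTT (standard potential −323 mV) for roGFP2. For roGFP2-iL, use 1 μM sensor in 2.5 mM total dihydrolipoate/lipoate (−290 mV).

Calculate each protein's degree of oxidation from its 390/480 nm excitation ratio R and its own endpoints: OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], where k is oxidized divided by reduced intensity at 480 nm. Fit the midpoint E°′ with E = E°′ + 12.85 ln[OxD/(1 − OxD)], in mV at 25 °C.

To check for bias, titrate both proteins in triplicate under strict oxygen exclusion, starting from both reduced and oxidized protein. Read at 3 hours and later, and repeat with fourfold more concentrated redox buffer at the same ratios. If midpoints depend on starting state, time or buffer strength, fix the titration first. If they are stable and agree, use the shared value. If a stable gap exceeds the scatter, use the fusion's midpoint; this argues against bias but doesn't prove strain.

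In cells, measure endpoints separately with 10 mM DTT and 25 mM H₂O₂, which is workable in Arabidopsis roots. Apply the same equations and subtract 59.16 × (pH − 7) mV. Near the limits of 10–90% oxidation, add a sensor of overlapping range.

GRX1 fusions of roGFP1-iE and roGFP2-iL appear to shift about half as far in the same direction, although the roGFP2-iL shift may be scatter. The behavior of other partners, linkers and orientations isn't established.

The customary −280 mV is adequate for free roGFP2. With one construct, the midpoint cancels in differences at the same pH, and ratios or OxD need none. For absolute potentials or comparisons between constructs, titrate your fusion and report the midpoint and pH used. If you cannot titrate, use −290 mV for GRX1-roGFP2 or −243 mV for GRX1-roGFP2-iL, allowing about 10 mV of extra uncertainty.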